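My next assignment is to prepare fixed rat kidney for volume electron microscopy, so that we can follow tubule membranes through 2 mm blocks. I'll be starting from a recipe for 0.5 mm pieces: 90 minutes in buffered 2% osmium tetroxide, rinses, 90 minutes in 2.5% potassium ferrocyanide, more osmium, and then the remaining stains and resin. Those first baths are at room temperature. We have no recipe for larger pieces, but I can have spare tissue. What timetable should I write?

I should choose the ferrocyanide time with a pilot on spare kidney blocks, unless I can find a complete protocol validated for this tissue and size.

For the first osmium bath, my starting estimate is t₂ ≈ t₁(x₂/x₁)², with t for time and x for penetration depth. Going from 0.25 to 1 mm deep turns 90 minutes into about 24 hours.

That calculation doesn't settle the next bath. In brain, ferrocyanide takes osmium out from the surface inward, and very long exposure can disintegrate the tissue. Yet 90 minutes can leave gradients in 2 mm brain blocks, while 17–22 hours followed by more osmium can give even, strong contrast. How much osmium kidney loses is not established, which is my reason to test it.

1. I'll cut spare 2 mm blocks from the same kidney region and give them identical fixation, first osmium and rinses.
2. I'll leave them in ferrocyanide for 1.5, 6, 12, 18 or 24 hours, holding concentration, buffer and temperature constant.
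3. I'll take all of them through the later osmium, remaining stains and embedding. Metal loss partway through wouldn't tell me that the final contrast will be poor.
4. I'll cut to the middle of each block and compare edge and core by electron microscopy, looking at membrane contrast and damage.
5. If cores are weak, I'll confirm that osmium penetrated and try longer in ferrocyanide. If rims are pale or damaged, I'll check the later osmium step and try a shorter ferrocyanide bath.
6. I'll keep a duration that serves both regions, or change protocols if none does.

Should there be no time for the pilot, I'll cut the kidney to a size that a validated protocol covers and follow all its steps. Otherwise, the pilot goes first on the timetable, and the real samples follow it.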